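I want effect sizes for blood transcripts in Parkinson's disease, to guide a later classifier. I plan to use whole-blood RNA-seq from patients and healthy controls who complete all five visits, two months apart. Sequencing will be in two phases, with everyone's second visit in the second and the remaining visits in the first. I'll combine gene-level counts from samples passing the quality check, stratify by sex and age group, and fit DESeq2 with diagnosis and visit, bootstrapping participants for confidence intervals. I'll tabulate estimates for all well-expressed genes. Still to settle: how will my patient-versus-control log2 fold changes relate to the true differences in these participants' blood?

The first thing to check is the split into two sequencing phases. Separate runs can shift measured expression, sometimes substantially and by different amounts for different genes. To bias the patient-versus-control estimate, though, phase would have to be associated with diagnosis, or act differently on the two groups' samples.

Here every participant contributes four samples to the first phase and one to the second. Patients and controls therefore have the same mix of phases, and this holds within every sex and age stratum. If the second phase raises a gene's measured level by 30%, it does so in both groups and leaves their ratio unchanged.

Phase also coincides exactly with the second visit. With visit fitted as a categorical factor, that coefficient absorbs the phase shift, and diagnosis is effectively compared within visits. This still works if the quality check removes a few more samples from one group than from the other. I won't be able to separate a biological change at visit two from the sequencing effect, but I don't need that for these effect sizes. A separate phase term would be redundant and could not be fitted.

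Five samples from one person are correlated, so DESeq2's own standard errors would be too small. Resampling whole participants, with their visits kept together, deals with that in the confidence intervals. Restricting the table to well-expressed genes avoids the least stable ratios, and reporting all of them avoids the inflation that comes from selecting only the top hits.

My log2 fold changes should therefore track the true patient-versus-control differences in relative transcript abundance in these participants' whole blood, averaged over visits within each stratum. They will carry sampling noise, more so in the smaller strata, but the two-phase sequencing should not systematically inflate or shrink them.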